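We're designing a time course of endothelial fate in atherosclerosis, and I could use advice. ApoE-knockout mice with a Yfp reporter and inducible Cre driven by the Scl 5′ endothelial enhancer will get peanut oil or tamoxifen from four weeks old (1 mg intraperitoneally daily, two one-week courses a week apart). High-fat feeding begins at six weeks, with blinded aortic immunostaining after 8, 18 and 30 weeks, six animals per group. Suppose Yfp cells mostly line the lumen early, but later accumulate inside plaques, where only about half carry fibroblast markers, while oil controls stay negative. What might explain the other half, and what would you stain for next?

Your Yfp records ancestry, so a labelled cell need not have become a fibroblast. Because Scl is also a blood gene, it is worth asking whether tamoxifen could label marrow cells that later enter plaques. However, the 5′ enhancer driver is largely endothelial when induced after birth, long after blood stem cells have emerged from endothelium. Explaining half your cells would take appreciable marrow labelling, which is unlikely and easily checked by blood flow cytometry.

Tamoxifen also alters plasma lipids, and peanut oil irritates the peritoneum. Your second course overlaps the first week of the diet, so early lesion growth could shift slightly, but dosing ends about seven weeks before the first harvest. Neither should account for the late marker pattern. Your negative oil controls also argue against leaky recombination or fluorescence from fixative and plaque lipid.

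Macrophages could acquire Yfp by eating labelled cells, but that should give transient, punctate staining, unlike the filled cytoplasm of a reporter cell.

The other half are most likely a mixture of cells that remain endothelial, cells partway through mesenchymal transition, and smooth-muscle-like descendants, plus some fibroblast-like cells that your markers miss. I would stain first for VE-cadherin or CD31 together with Yfp and your fibroblast marker, looking for surface folds or occasional microvessels. Then add αSMA and SM22α, with Myh11 to distinguish mature smooth muscle from myofibroblasts. Include CD45 and CD68 in confocal stacks, expecting only a small minority to be convincingly positive.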